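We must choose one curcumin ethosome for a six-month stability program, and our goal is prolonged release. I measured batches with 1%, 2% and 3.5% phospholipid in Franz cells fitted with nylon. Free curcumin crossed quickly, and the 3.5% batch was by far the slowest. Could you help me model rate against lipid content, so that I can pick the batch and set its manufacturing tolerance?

First establish whether that trend belongs to the ethosomes. Lipid-rich vesicles may associate with nylon and appear severalfold slower, so your tolerance could end up describing the filter. Fast passage of free curcumin cannot exclude this, however large its lead.

Run all three batches, especially the 3.5%, on presoaked nylon and PTFE of equal pore size. Use about six cells each for eight hours, with a solution control matched for solvent and concentration. Fit sampling-corrected cumulative release per area against the square root of time, taking the slope as rate and the squared horizontal intercept as lag. Cut up the filters, sonicate them in ethanol for 15 minutes and assay the curcumin.

Calculate each batch's nylon-to-PTFE rate ratio with a confidence interval. Ratios that change with composition indicate interference. Discard a membrane showing slower release together with longer lag and greater retention. PTFE is not guaranteed to suit your system, so confirm wetting and check the receptor for lipid.

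Then fit your model using a membrane with consistently short lags and low retention. Your preferred batch may change.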